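Sorting a malaria parasite's proteins into cytosolic and organellar is the purpose of the method I've been reading about. A drug lets detergent wash out the cytosol. But a dose sufficient for the customary marker leaves some other cytosolic proteins in place, for reasons unknown, and they get assigned to organelles.

My other reading concerned an antibody that recognises one variant of a receptor on donors' natural killer cells. Engineered lines with that variant can barely stain, probably because their receptor is sparse, and so get mistyped. I see no common mechanism, but both times a benchmark that responds easily makes a modest response look like none.

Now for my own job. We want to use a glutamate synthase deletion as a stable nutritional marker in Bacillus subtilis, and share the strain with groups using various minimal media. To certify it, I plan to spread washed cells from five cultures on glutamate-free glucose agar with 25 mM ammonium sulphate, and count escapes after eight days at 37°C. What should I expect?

I'd be judging every possible escape by conditions that suit my benchmark, so anything less able could pass unnoticed. Native assimilation is my easily released marker, or my donor cell. The awkward counterpart is aspartase working backwards, probably too poorly at this ammonium level to found colonies. I expect clean plates, and a certificate that fails in someone else's medium.

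Sequencing resolves the antibody problem, but won't tell me what could evolve. I need a stronger input, since this strain throws suppressors readily when substrate is well above standard. I'll add plates with 134 mM ammonium sulphate, with and without 74 mM urea, at about 10⁷ cells each. I expect escapes there from around day three, and will claim stability only for concentrations that stay clear for all eight days.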